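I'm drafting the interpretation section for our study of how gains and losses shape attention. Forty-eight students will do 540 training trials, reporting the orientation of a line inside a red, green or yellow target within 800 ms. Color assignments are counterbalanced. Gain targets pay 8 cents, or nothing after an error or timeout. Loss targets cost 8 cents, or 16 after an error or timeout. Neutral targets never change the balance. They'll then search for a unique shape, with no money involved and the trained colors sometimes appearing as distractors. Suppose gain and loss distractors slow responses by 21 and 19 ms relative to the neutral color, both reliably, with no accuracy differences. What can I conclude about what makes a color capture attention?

Your gain and loss colors slow search by similar amounts after the money has stopped. Counterbalancing makes intrinsic color salience an unlikely cause, and the accuracy results give no sign of a trade between speed and errors. The neutral color was also a target, so, assuming equal exposure, simply having searched for a color doesn't explain the difference either.

The slowing registers whatever extra priority a color acquired in training, regardless of what you call its condition. So consider what the students could earn by attending to it. A timely correct response to the gain color yields 8 cents instead of nothing. For the loss color, it yields minus 8 instead of minus 16. For the neutral color, it changes nothing. Success is therefore worth exactly 8 cents for both monetary colors, and the 800 ms deadline gives people a reason to prioritize them equally.

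That matters because it is tempting to conclude that good and bad outcomes both attract attention through their emotional significance. That account predicts your result, but so does one in which attention learns only from the benefit of responding correctly. Avoiding the larger loss could act as a reward, with the color's negative value contributing nothing. The 2 ms gap can't separate these accounts, and two reliable effects don't establish that they are equal.

I would conclude that colors previously carrying a performance incentive interfere more with search than an unincentivized target color, even when their payoff was always negative. This supports the claim that a positive payoff is unnecessary for capture. State explicitly that the design cannot tell whether loss itself attracts attention, since that would require a loss color for which performance makes no difference to the outcome. I'm very sure of this limit because it follows from your payoffs, while the mechanism behind the slowing remains an open question.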